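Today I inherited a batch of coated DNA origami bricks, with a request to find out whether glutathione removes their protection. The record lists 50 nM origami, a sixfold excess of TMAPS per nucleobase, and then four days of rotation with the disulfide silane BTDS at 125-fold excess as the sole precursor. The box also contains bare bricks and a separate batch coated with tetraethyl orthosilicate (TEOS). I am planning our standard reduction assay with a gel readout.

I should run the assay as planned and read it at face value. A disulfide-rich recipe can mislead when TEOS shares the reaction, because even a small share may form an uncleavable network ahead of the slower BTDS. Here BTDS was the sole precursor, so there was no such competition. It also had the high dose and long reaction it needs. I have no reason to reformulate.

I will treat one aliquot with fresh 10 mM glutathione for three hours and leave another untreated. Both get washed and spend at least three hours in magnesium-free Tris-acetate-EDTA, as do the bare and TEOS-coated bricks. Then I will load the gel.

If only the bare and reduced BTDS bricks break down, I will report that the coating protects and that reduction removes the protection. I will not claim that all the silica has gone, since the gel cannot show that. Experience with these coatings varies from lab to lab, so the answer for this batch has to come from my own lanes.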